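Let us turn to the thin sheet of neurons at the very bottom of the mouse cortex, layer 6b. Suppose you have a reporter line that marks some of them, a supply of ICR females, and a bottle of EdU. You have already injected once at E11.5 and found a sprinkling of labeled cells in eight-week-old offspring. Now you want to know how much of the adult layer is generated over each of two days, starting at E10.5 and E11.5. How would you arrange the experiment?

Those labeled cells descend from progenitors that were copying DNA during the short time EdU was available. To cover a day you must inject repeatedly, and cell-cycle reasoning suggests every three or four hours. But each adult section also requires a pup that was born alive and nursed, and that requirement limits you first.

At 15 mg/kg, four-hour spacing from E10.5 will cost you about 40% of the pups. Start a day later and you should expect to lose nearly all to stillbirth or abandonment. Tolerance apparently changes with stage.

So first, cross reporter males to your robust ICR females, and call noon on the plug day E0.5. Second, assign each 24-hour window to different dams. Third, give the earlier group six intraperitoneal doses of 15 mg/kg, four hours apart, and breed extra. Give the later group only four such doses, at noon on E11.5, 18:00, midnight and 06:00.

Fourth, follow pilot litters through delivery and nursing. The four-dose schedule permits survival, but we lack a firm rate, and other strains or analogs need their own pilots. If losses are heavy, give fewer injections, further apart. Could you just use smaller doses? That is untested, because the damage might come from handling as well as EdU.

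Fifth, compare newborn subplate with a single-injection control. Look for roughly five times the labeled density with four doses, and six times with the earlier schedule. You give up rather little.

Finally, in adults, take the 50 µm band above the white matter and divide cells positive for both EdU and NeuN by all NeuN-positive cells. Sample from front to back, since one level can mislead. Expect around a third for the first day and a half to two-thirds for the second. A sum near 100% is encouraging, but it cannot prove saturation, because progenitors pass label on and the windows overlap.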